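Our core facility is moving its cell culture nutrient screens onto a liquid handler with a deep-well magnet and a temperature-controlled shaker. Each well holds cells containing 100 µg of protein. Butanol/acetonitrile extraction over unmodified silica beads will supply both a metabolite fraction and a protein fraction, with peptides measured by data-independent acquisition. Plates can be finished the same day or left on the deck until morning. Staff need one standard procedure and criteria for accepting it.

A quick sign-off based on missed cleavages could approve the program that sees the fewest proteins. Standard trypsin left overnight at deck temperature can yield very cleanly cut peptides while losing a fifth to a quarter of the identifications available from a hot, rapid digest. Material retained on the beads never enters the cleavage statistic, whatever the instrument.

1. Dispense 420 µL of cold n-butanol:acetonitrile (3:1) and 80 µL of aqueous suspension containing 1 mg of beads per well. This aggregates protein at a 10:1 bead ratio. Both 400 and 700 nm beads suit proteomics, but the smaller tend to give more metabolite features.
2. Sonicate cold for five minutes, hold on ice for five, and transfer the extract on the magnet to separate the small molecules.
3. Resuspend the beads in 100 µL of rapid digestion buffer supplemented with 5 mM TCEP and 20 mM chloroacetamide, which open disulfides and cap cysteines.
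4. Deliver heat-stable rapid trypsin at 1:25 enzyme:protein and run the sealed plate at 60 °C and 1,000 rpm for 60 minutes. This step matters most for depth. Do not substitute regular trypsin, which may lose activity. A 1:10 dose for 40 minutes may add a few identifications, but uses two and a half times the enzyme. Expect no benefit from running to 90 minutes.
5. Move the supernatant to a clean plate, quench with 50 µL of 2.5% trifluoroacetic acid, and desalt to remove reagents.
6. Qualify the program against the overnight option with about four equally loaded wells each, because its evidence base is small and your hardware may behave differently. Accept it on protein and peptide counts, sequence coverage and agreement between wells. Log missed cleavages as supporting information.
7. Repeat that qualification before adopting another bead surface or a 37 °C overnight program, since their relative performance is unknown.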